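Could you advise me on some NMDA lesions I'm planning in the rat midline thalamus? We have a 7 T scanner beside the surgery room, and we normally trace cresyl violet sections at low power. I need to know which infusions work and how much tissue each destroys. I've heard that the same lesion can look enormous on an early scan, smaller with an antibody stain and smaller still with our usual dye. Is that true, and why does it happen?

Yes. NMDA causes transient oedema that can reach surviving tissue, so T2 brightness at one hour averages about five times the final volume, with wide variation. It still separates successes from failures. Low-power cresyl violet gives about half the volume found with the neuronal marker NeuN, perhaps because stained glia blur the border, or perhaps because some living neurons lose NeuN. Labs get differing results, so scan your first NMDA and vehicle rats at one and 24 hours and compare both stains blind. Plan to screen at one hour and measure with NeuN.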